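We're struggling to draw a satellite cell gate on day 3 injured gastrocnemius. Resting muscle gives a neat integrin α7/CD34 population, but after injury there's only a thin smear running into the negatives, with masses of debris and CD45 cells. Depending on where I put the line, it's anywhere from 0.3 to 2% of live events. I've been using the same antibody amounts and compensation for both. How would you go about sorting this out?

My best bet is that your cells have outgrown the resting gate. Activated satellite cells downregulate CD34 and get larger, so I'd widen the scatter gate and use integrin α7 against VCAM1, after excluding dead cells, doublets, CD45, CD11b, CD31 and Sca-1.

Next, check the staining, because injured muscle contains far more cells and antibody-binding debris. Add Fc block for ten minutes, titrate on day 3 material, and stain a fixed number, say a million cells per 100 µL. If debris still dominates, add DNase I to the digest and try a debris removal spin or CD45 bead depletion.

Macrophage autofluorescence can also fill the gap. Your compensation should still hold if the settings and reagent lots are unchanged, but the gates need fluorescence-minus-one controls made from injured muscle.

One pilot should separate these. Split a pooled injured digest between the old and new panels, at two cell concentrations. Rescue by VCAM1 points to CD34 loss, while better separation with fewer cells points to limiting antibody. Sort the candidate population and its dim neighbours, and stain for Pax7 and MyoD. If it remains ambiguous, use a Pax7 lineage reporter or count on sections.

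Report cells per muscle using counting beads, since the immune infiltrate makes percentage of live events misleading even with a perfect gate.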